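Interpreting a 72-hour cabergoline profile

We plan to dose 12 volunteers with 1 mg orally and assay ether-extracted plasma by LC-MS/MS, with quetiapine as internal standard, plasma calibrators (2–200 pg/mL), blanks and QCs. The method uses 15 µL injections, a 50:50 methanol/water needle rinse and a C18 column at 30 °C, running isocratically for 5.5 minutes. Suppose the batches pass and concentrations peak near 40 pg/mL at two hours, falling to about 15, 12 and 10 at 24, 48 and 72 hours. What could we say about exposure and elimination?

The flat tail makes me ask whether something other than circulating drug could supply 10 pg/mL. The detector responds to the selected mass transition at cabergoline's retention time, so drug left in the injector would count too. But producing that reading after a 40 pg/mL sample would take 25% carryover, or 5% after the top calibrator, and either would be obvious in a blank run afterwards. A blank meeting the usual limit after the top calibrator contains under about 0.4 pg/mL equivalent. Carryover would also fade quickly over successive injections, so it cannot reasonably explain 15, 12 and 10.

A steady plasma interference could flatten the curve as well, but it would have to match both transition and retention time, and should appear in blank or predose plasma. With no drug left, I would expect readings below 2 pg/mL. These are at least five times that limit, so I take the tail as real.

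Trapezoids through the stated points give me a rough AUC over 72 hours of 1,200 pg·h/mL, with a peak near 40 pg/mL at two hours. The fall from 15 to 10 over 48 hours gives an apparent half-life of about 80 hours, consistent with cabergoline's known slow elimination after an earlier distribution phase. I would report the peak and 72-hour exposure with confidence and the half-life as approximate, since the terminal window covers less than one half-life. About half of the AUC to infinity would be extrapolated, so establishing that would need sampling for roughly ten days.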